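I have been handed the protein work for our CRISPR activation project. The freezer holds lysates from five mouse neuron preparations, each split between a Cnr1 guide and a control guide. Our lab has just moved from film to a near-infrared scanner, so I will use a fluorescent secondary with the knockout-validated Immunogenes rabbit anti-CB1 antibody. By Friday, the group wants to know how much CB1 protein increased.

My main decision is where to draw the boxes. With this antibody, activation should raise the faint band near 45 kDa roughly two- to fivefold while leaving the dominant one near 33 kDa about level. Changing the detector won't alter that. Knockout validation tells me a band needs the gene, but cannot tell me whether it grows with extra transcription.

If I box the brightest band, I could miss the response entirely. One box around both would dilute it: a band holding a tenth of the signal could quadruple and lift the total just 30%.

So I am recording 45 kDa as my primary readout before scanning. I will run serial lysate dilutions to find where each band responds linearly. Then I will box the bands individually, subtract background, normalize to total protein, and divide each value by that band's control mean. Both ratios go on Friday's slide, labeled by mass.

Other labs have had mixed results, so I should verify the pattern across our preparations and probe spare lysate with a second CB1 antibody.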